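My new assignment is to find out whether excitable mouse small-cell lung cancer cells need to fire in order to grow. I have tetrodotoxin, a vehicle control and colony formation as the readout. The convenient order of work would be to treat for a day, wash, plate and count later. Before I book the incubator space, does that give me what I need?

I need the cells silent while they grow, and I can't assume that they stay silent once I wash off a reversible drug. The error could even flip my answer, since these cells can form extra colonies after a day's block is lifted, but form fewer when it stays in place. Washing out is therefore an intervention of its own. I'll change the order: plate first, add 1 µM tetrodotoxin the next day, and keep it there for all 10 days before comparing counts with vehicle.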